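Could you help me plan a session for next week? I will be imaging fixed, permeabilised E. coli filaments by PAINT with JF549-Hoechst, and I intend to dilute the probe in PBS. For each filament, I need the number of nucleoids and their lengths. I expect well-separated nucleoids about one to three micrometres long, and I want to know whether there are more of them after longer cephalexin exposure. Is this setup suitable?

Yes, it is. Buffer choice matters when you are pursuing fine DNA structure, because rhodamine–Hoechst probes in fixed bacteria are brighter and more precisely located in Tris with cysteamine. You are counting separate objects and measuring micrometres, so a few nanometres of extra precision cannot alter your answer. Titrate the probe within 400–800 pM, keeping spots apart, and collect 10,000–15,000 frames at 20–30 ms. Merge consecutive localisations, then outline and measure the nucleoids by the same rule at every time point. Go ahead with PBS.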